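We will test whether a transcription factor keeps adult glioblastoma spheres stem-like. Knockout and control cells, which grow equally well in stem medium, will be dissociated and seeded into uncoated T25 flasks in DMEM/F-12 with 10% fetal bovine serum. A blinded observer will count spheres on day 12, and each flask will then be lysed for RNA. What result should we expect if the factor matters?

The draft allows the cells one date on which to show what they can do. Whenever a response has a long lag, an early inspection records it as absent. Frog eggs injected with RNA for the channel polycystin-2 give no current after the customary few days, yet do after a week, possibly because the protein reaches the surface slowly.

Your slow responders may be the controls. In H3K27M glioma cultures, both genotypes flatten in serum, and controls may regrow spheres only after two to three weeks of increased death. If your line is similar, expect little difference on day 12 even if the factor is essential. That is only a suspicion for adult glioblastoma, so establish the timing first.

1. Pilot the controls at one million cells per flask, imaging weekly. If no spheres return within a few months, this readout is uninformative.
2. Continue through the die-off without passaging. It is reasonable to change half the medium twice weekly, returning any floating cells.
3. Plan to count floating spheres at four to five weeks, adjusting the day to the pilot.
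4. Extract RNA from spheres and adherent cells separately, since adherent controls can silence the factor and resemble knockouts.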